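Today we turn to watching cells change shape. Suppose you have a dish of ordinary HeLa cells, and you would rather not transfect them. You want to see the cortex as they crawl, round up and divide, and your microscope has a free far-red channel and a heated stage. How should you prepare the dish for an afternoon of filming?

Most of you would reach for SiR-actin, find the labelling patchy, and add verapamil to stop the cells pumping it out. Within an hour, your cells may be blebbing. That probe holds filaments so tightly that it stabilises them, and you are now filming its effects. Would a low dose alone be safe? Not reliably, because six hours at 100 nanomolar can still produce blebs and actin clumps.

So write down a different name, SiR-XActin, with an X. Its grip is roughly a hundredfold looser, and it stains evenly with much less disturbance. Put 0.5 to 1 micromolar in the medium, starting at 1 for dividing HeLa cells. Leave the verapamil on the shelf. Wait two hours at 37 degrees, and go straight to the microscope. Do not wash, or you will rinse your signal away.

This advice comes from the people who made the probe, and cell types differ. Keep a solvent-only dish alongside for the whole period, and ask whether the two look alike in transmitted light.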